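A fluorescent reporter behind the yeast ADH2 promoter glows brightly in cells grown on ethanol. In minimal medium, it is dim in cells that finish their glucose and then consume the ethanol they have made. The fuel is the same, but the second group possibly has little capacity left for making protein.

Cancer cells can likewise fail to form colonies in serum-rich agar after a few days on reduced serum. The reason is unknown, and the empty wells are easily mistaken for a faulty assay. Both disappointments originate before the stage at which they appear.

Consider a case from continuous culture.

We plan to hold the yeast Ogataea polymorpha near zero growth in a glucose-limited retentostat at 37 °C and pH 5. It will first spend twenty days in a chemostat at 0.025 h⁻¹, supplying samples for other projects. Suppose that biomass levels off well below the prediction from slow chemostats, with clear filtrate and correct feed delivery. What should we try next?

The low plateau resembles the dim reporter or empty well, and the twenty days are the history behind it. Adjusting only the retentostat could lead us to reject a suitable organism.

Unlike the parallels, this case calls for changing the length of the earlier stage while keeping its medium. In recombinant Komagataella phaffii, on limited evidence, eighteen days at this rate instead of twelve nearly doubles maintenance and lowers viability and yield, by an unknown mechanism. Doubled maintenance roughly halves the plateau. Whether Ogataea behaves similarly needs testing. Compare replicated runs switched at steady state on days 12 and 20, fitting maintenance from viable biomass. If duration matters, adopt the better schedule for every run.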